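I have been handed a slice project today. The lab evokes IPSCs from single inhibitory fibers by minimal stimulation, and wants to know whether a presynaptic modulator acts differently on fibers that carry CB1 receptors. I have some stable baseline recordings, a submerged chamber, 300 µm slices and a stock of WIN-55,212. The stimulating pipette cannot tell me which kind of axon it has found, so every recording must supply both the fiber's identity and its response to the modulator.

My instinct is to apply WIN until the response levels off, but after ten minutes such a greasy compound will barely leave. An antagonist would restore the current while sitting on the receptors. Does that force WIN to the end? It need not, because I only want a yes or no, and a brief exposure probably loads the tissue very little.

So I will use 1 µM for 2 minutes and then stop, with the flow at 10-12 ml/min and the bath near 32 °C. A sensitive fiber should sag to something like 60% of baseline. At one stimulus every 10 seconds I get few sweeps, so I will average them, keep the failures, and compare against equally long stretches of a five-minute baseline.

About five minutes of ordinary solution should bring the amplitude back. The modulator goes on only when it holds within the baseline range.

These timings rest on little evidence, so I will try the wash alone first. I also must not report the dip as maximal CB1 inhibition.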